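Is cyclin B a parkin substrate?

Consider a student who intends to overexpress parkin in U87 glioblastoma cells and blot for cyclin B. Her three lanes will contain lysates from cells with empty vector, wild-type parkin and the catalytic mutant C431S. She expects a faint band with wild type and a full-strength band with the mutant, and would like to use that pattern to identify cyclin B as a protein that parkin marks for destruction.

Such bands arise from the balance of synthesis and destruction, and parkin can act on both. It is a ubiquitin ligase, and it also represses the cyclin A and B genes through a promoter element. In U87 cells, C431S abolishes the fall in both proteins but also impairs repression of their mRNAs. The expected blot therefore cannot prove degradation.

Begin by measuring mRNA alongside protein in all three conditions. A catalytic mutant remains useful when wild type leaves the transcript unchanged or both constructs lower it equally. When the mutant represses less, as it does for cyclin B here, separate the effects by location. Without mRNA data, leave the mechanism unassigned.

Fuse a nuclear export signal to the N terminus of wild-type parkin, keeping cysteine 431 intact, and express it stably by lentivirus. Confirm redistribution by imaging and fractionation. Pellet nuclei at 850 × g for 5 minutes, then clear the cytosol at 20,000 × g for 90 minutes, both at 4 °C. With lamin B1 and tubulin as the respective markers, calculate parkin's nuclear share as nuclear/(nuclear + cytoplasmic) signal. Expect a shift toward the cytosol, with some parkin remaining nuclear.

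Next, match expression. The fusion is much less abundant than wild type, and scarcity alone could explain lost repression. Titrate wild type down to the fusion's level, and credit location only if wild type still represses there.

Finally, measure mRNA and protein again. The fusion represses neither cyclin transcript and no longer lowers cyclin A protein. Where matched wild type lowers both readouts and the fusion lowers neither, pursue promoter occupancy and a reporter lacking the binding site, since export could also have removed nuclear degradation.

Cyclin B protein, however, still falls with the fusion, which makes cytosolic degradation a candidate. The student should go on to measure its ubiquitination and half-life, and base the substrate assignment on those.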